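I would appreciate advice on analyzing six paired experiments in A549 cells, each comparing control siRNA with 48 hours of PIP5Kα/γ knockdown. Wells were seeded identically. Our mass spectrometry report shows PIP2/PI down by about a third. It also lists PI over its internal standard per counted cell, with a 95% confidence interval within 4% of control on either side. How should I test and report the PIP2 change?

Each lipid's peak area reflects its amount per cell, the number of cells harvested and the fraction recovered. An internal standard corrects for recovery, and dividing by PI removes cell input. This goes wrong when treatment changes PI per cell, as prolonged double PIP5K knockdown sometimes can. Your interval confines any such change to 4%, far too little to alter a conclusion about a loss of a third. Go ahead with PIP2/PI and benefit from its precision.

1. Correct each lipid by its own standard, form the ratio and average any technical replicates.

2. Within each experiment, subtract the control log ratio from the knockdown log ratio.

3. Calculate the mean of the six differences and its standard error. The 95% interval is the mean plus or minus 2.57 standard errors, corresponding to a paired t test.

4. Back-transform the mean and limits into fold changes, and plot all six pairs.

Report the result as a decrease in PIP2 abundance, and include the PI measurement alongside it.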